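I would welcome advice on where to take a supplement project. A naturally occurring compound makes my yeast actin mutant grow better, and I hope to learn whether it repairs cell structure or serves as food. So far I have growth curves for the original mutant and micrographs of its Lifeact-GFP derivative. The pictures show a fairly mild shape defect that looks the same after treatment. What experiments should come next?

Your growth data and your pictures come from different strains, and only the photographed one expresses Lifeact. That probe affects actin dynamics, so the mild defect could reflect partial correction that conceals the compound's effect. Support for this comes from a single mutant, so treat it as a possibility.

Begin with eight conditions: wild type and mutant, tagged and untagged, supplemented and plain. Record growth and calcofluor morphology from the same cultures. A milder defect in the untreated tagged mutant indicates suppression. In every biological replicate, find how much treatment reduces width in each mutant strain. The untagged reduction minus the tagged reduction estimates masking, and needs a confidence interval. If the probe affects baseline or response, continue without it and use phalloidin for actin.

To address the food question, remove an enzyme that breaks the compound down and test growth across twofold dilutions. A rising dose requirement favours nutrition, improved rescue favours the intact compound, and an unchanged curve settles nothing. Image that untagged strain both untreated and at an effective dose, because preserving the compound may uncover a structural response.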